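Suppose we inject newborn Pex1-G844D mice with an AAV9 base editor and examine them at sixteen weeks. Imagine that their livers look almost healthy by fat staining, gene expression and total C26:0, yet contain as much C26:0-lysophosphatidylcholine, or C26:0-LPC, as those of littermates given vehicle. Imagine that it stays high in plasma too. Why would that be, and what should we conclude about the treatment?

This is just what these mice do, and it lasts for months. Total C26:0 adds up free and esterified forms, so the sum can fall while one component stays high. Why this particular component persists, nobody knows. It might have different sources and turnover, or unedited cells might retain it and feed it into plasma. Neither idea has been tested. You can still make the call, though. Look at corrected alleles, histology, total liver C26:0 and phytanic acid. When those agree, report liver rescue with persistent C26:0-LPC, and keep your dose where it is.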